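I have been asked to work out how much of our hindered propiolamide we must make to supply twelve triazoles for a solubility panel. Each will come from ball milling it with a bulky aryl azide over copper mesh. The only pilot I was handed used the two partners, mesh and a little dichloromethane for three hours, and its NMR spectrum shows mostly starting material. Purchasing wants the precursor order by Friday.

I shouldn't budget from that pilot, because it could understate the attainable yield severalfold. Although the copper is already metallic, sodium ascorbate can roughly triple a bulky pair's early yield, and longer milling may double that again. I'll repeat the pilot with and without 1.0 equivalent at 30 Hz, measuring by NMR against an internal standard at 3, 6 and 8 h and continuing while conversion rises. The alkyne needed is then the target moles divided by the improved isolated yield. Evidence covers few substrates, so I'll check our bulkiest azide too.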